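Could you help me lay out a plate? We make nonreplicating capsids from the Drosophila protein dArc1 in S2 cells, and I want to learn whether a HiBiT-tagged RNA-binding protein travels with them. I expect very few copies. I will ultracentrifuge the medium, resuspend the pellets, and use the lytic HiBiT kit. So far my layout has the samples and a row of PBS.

Add capsids made with the untagged protein, pelleted identically, with three independent preparations of each kind. Concentrated MMLV/VSV-G particles give lytic signal without a tag, which PBS cannot reveal and which could dominate a scarce protein's reading. Whether your capsids do is unknown, so compare equal volumes at your working dilution. If the untagged wells are near PBS or negligible beside the tagged ones, proceed. Otherwise, call the protein present only if it clearly exceeds their spread and an immunoblot agrees. A reading within that spread means not detected above untagged background.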